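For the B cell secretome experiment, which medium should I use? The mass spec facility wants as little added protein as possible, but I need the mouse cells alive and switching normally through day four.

I'd grow the cells in complete medium and go protein-free only for a short collection, since four days without protein usually ruins survival and switching.

1. Stimulate as usual in RPMI with 10% FBS and 50 µM 2-mercaptoethanol.
2. On day four, wash three times in tubes at 300 g for five minutes.
3. Incubate for four to six hours at 2 million/mL in serum-free, phenol red-free RPMI with glutamine, 2-mercaptoethanol and carrier-free stimuli.
4. Pellet the cells, clarify the supernatant at 2,000 g and freeze it.

With IL-4 and anti-CD40, collecting on days two and three too can lower IgE while sparing IgG1, because serum glucocorticoids support IgE switching. Add corticosterone during those collections, titrating from 100 ng/mL to match IgE in serum.

Include a cell-free blank, and check viability and each isotype against cells kept in serum. For longer collections, pilot insulin-transferrin-selenium supplementation. If serum proves essential, azidohomoalanine labeling lets you enrich newly made proteins. Beware commercial serum-free media, which often contain abundant albumin.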